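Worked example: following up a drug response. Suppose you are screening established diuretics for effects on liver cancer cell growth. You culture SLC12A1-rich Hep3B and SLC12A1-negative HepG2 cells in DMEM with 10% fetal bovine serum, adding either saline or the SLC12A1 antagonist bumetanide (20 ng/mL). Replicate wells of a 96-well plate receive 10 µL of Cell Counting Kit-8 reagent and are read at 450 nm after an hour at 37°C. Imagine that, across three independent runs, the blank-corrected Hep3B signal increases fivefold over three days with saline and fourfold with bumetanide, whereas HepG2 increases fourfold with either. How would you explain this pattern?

Cell Counting Kit-8 measures dye reduction by metabolically active cells, so its signal approximates viable cell number. Treated Hep3B cultures finish 20% below their controls. Assuming exponential growth, this corresponds to a doubling time lengthening from roughly 31 to 36 hours, while HepG2 stays at about 36 hours.

The lower signal could reflect damage or killing instead of slower division. An extra loss of roughly 7% of cells per day would suffice, and net growth alone cannot exclude that. However, 20 ng/mL is only about 55 nM, with less free in serum, far below the tens to hundreds of micromolar at which nonspecific toxicity becomes plausible. HepG2 is also unaffected, and Hep3B still quadruples. General poisoning is therefore unlikely. Direct interference with the dye is similarly unconvincing at this concentration and should affect both lines.

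A second question is whether the response comes through SLC12A1, also called NKCC2. Bumetanide also inhibits the widely expressed NKCC1, and the two lines differ in many ways, including p53 status. The dose is at the low end for either transporter, so inhibition would be partial, which suits a modest effect. For NKCC1 to explain the pattern, Hep3B would have to depend on it appreciably more than HepG2 does. That is possible and limits how firmly the target can be named, but the known difference in SLC12A1 is the simpler explanation.

The likeliest reading is that bumetanide modestly slows Hep3B proliferation, cutting the net growth rate by about 14%, through partial inhibition of SLC12A1-mediated sodium, potassium and chloride uptake, which supports the volume gain needed for division. HepG2 lacks that target and does not respond. Loss of the response after SLC12A1 knockdown in Hep3B would establish the target assignment.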